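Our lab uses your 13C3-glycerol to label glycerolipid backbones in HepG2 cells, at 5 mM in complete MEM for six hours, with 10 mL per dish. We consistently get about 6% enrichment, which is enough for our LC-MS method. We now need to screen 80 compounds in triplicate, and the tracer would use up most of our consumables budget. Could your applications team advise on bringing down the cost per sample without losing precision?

Scale down to multiwell plates first, keeping 5 mM and six hours. Each dish uses about 4.8 mg of tracer, or 1.15 g for 240 samples. In 12-well plates with 0.7 mL per well, you would need about 80 mg before controls. Assuming you use 10 cm dishes, the volume per cell barely changes, so enrichment should hold.

Run one pilot before committing:

1. Compare wells with your usual dish at matched confluence. You will have about one fifteenth of the lipid, so redissolve extracts in 30 to 50 µL and check the M+3 peaks of your weakest targets.
2. Test 1, 2.5 and 5 mM tracer in quadruplicate. Accept a lower concentration only if precision holds, since 6% leaves limited room to measure inhibition.
3. Include unlabelled wells for natural abundance correction and a known inhibitor to confirm that you can detect a hit.

If the signal is too weak, use 6-well plates with 1.5 mL, which still saves 85%. Longer labelling or lower glucose may raise enrichment, but either would need revalidation.

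For the screen, prepare one batch of labelling medium, put vehicle controls on every plate and spread replicates across plates. About 200 mg should cover the 12-well screen, pilot, controls and some repeats.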